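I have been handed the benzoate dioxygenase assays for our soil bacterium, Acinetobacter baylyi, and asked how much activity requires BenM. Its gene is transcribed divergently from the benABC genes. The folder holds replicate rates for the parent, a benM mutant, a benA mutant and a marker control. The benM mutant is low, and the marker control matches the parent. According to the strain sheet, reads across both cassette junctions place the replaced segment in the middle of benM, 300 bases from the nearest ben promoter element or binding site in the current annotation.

With two genes arranged back to back, I need to know whether knocking out one also cut into the other. That can happen when a library deletion follows an outdated gene boundary and takes away the target's start or promoter. Low activity then says nothing about regulation, and the remedy is to locate the endpoints from the construction primers and make a smaller deletion.

Here the junction reads already give me the endpoints. Both are inside benM and well clear of the control region, so benA has kept its coding sequence and the DNA needed to express it. I have no reason to rebuild anything.

I'll do the ordinary calculation on rates normalized to biomass. The parent minus the benM mutant goes in the numerator, and the parent minus the benA mutant goes in the denominator. I'll note the assumption that background activity is the same in each strain, and take the uncertainty from the independent cultures. The result goes into the report as the share of activity that requires BenM under these growth conditions.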